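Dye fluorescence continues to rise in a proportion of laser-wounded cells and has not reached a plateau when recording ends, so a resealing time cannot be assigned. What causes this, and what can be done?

Most often these cells have failed to reseal or are resealing slowly, although FM dyes can also keep accumulating after closure. The likely causes, in order, are:

- The wounds are too severe. Suspect this if many controls also fail. Keep the focus and wound position consistent, and lower the power until most controls level off within one to two minutes.
- The recording is too short. Extend it to five to ten minutes, with less frequent frames to limit light damage.
- Repair conditions are poor. Check that the buffer contains 1 to 2 mM calcium and that the temperature is consistent.
- Dye is accumulating through endocytosis or redistribution. Subtract the signal from unwounded neighbours and measure the whole cell as well as the wound.

The quickest test is to add a second, spectrally distinct impermeant dye at the end, since entry shows that the membrane is still open. Cells wounded in calcium-free buffer with EGTA provide a reference for failed repair.

In myotubes with a partial knockdown, traces may stay ambiguous, probably because residual protein varies between cells. If so, map each cell on a gridded dish and score whether it is still there an hour after wounding. Loss doesn't track failed repair in every setup, so check that unwounded neighbours stay attached and remaining cells exclude a viability dye.

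Don't discard cells that are still rising or assign them the last frame as a resealing time, because an excess in one group may be your phenotype. Report the fraction still rising and uptake at a fixed time, or treat them as right-censored in a time-to-resealing analysis.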